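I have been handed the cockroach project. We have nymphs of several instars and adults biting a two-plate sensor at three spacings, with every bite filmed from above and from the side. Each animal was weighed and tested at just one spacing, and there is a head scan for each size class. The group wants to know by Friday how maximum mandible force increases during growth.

The little nymphs gape widest, so my instinct is to boost their readings using one force-angle curve. But that assumes every instar is strongest at the same angle. If the optimum narrows during growth, the adults could be the disadvantaged ones, and I would push the exponent the wrong way. Locating each class's optimum is the real job.

First I will extract the joint axis, contact point and opening angle θ from the films. I will divide each force by the cosine of its misalignment with the sensor, multiply by contact out-lever over tip out-lever, both perpendicular to the joint axis, and correct any differences in sensor leverage.

Next I will rotate each scanned mandible to get fibre length L, pennation φ and effective in-lever Li across angles. With muscle volume V and out-lever Lo, my model is:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

I need peak stress σ and shape β from cockroaches or a close relative.

Then I will use nonlinear least squares to fit, class by class, the angle where fibres reach their optimal length Lopt. I want at least eight animals within about 25% of each scanned specimen's mass, spread over the spacings. I will regress those angles on mass and pool them only if the data support a common value.

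Finally I will scale each curve to a maximum of one, divide each standardised force by its curve's value at the filmed angle, and refit log force against log mass.

Residuals should lose their dependence on angle, scatter should shrink, and any trend in optimum should survive removing thin classes. Good fit will not independently validate the model. Evidence for a shift comes from one ant species, so I cannot assume its direction. I am also assuming full activation, negligible passive force, and constant σ and β across instars.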